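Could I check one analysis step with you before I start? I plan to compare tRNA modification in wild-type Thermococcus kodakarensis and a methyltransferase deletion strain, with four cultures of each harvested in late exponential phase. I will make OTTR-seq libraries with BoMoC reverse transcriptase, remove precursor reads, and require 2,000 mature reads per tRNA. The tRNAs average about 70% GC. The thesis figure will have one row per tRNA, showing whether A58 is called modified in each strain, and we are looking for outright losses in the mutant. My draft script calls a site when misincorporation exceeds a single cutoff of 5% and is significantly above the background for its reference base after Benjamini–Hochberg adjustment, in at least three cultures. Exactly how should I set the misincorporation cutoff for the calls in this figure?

My first concern is that a single cutoff treats misincorporation as comparable across tRNAs, although the signal depends on the enzyme and neighbouring sequence. Could a modified A58 fall below 5%? The expected modification is m1A, which disrupts Watson–Crick pairing, and BoMoC generally reads through it with substantial misincorporation. Context would matter for estimating the fraction methylated, but an outright loss should take a strong signal down to background, and each tRNA has the same sequence in both strains.

Next I wonder about sampling noise. At 2,000 reads, the cutoff represents 0.05 × 2,000 = 100 mismatches, with a standard error of √(0.05 × 0.95/2,000), or about 0.5 percentage points. Only sites very near the threshold should flip by chance, and the background test and three-culture requirement further guard against stray calls.

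Could 70% GC content leave the site poorly covered? Stable structure can stop reverse transcription, but the enzyme starts at the 3′ end and reaches position 58 early, so mapped mature reads should nearly all cover it. Undermodified precursors could dilute the signal, but you remove them, and harvesting at the same phase limits growth-related differences.

I also consider neighbouring position 57, which can be methylated in archaea. Its mismatches should map to their own position, so that gives me no reason to change the threshold at 58. Nor would I gain by fitting a cutoff for each tRNA from the mutant, since that assumes the mutant is unmodified, which is what you are testing.

I would keep your script's rule exactly: one 5% cutoff for every tRNA in both strains, significantly above the reference-base background after adjustment, in at least three of four cultures. I am fairly confident that true losses will appear as wild-type signals well above the line collapsing to background in the mutant.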